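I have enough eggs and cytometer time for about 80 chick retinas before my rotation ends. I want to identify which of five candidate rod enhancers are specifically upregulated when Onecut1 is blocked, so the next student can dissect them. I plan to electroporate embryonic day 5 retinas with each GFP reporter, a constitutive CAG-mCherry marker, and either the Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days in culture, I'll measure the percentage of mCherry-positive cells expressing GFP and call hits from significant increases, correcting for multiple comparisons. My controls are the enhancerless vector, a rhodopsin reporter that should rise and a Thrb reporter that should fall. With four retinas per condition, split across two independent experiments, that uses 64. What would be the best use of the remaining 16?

Your three controls tell you useful things, but think about what each would do if Onecut1-Engrailed made active reporters generally easier to detect. Rhodopsin would rise, as you hope. Thrb could still fall, because the fusion represses its Onecut-dependent element directly. The empty vector could stay dark, because it has almost no activity to amplify. Every control would pass, and several candidates might rise significantly without being specific at all.

That could plausibly happen here. Blocking Onecut1 at day 5 changes what progenitors become and may change when they stop dividing. Cells that divide less retain more plasmid, which can push weak GFP over your gate. The Engrailed domain alone might also depress expression by tying up cofactors, making the fusion look like an activator. Gating on mCherry handles differences in how many cells were electroporated, but a strong CAG signal can stay positive through changes that move a weak reporter considerably. So far, you have no active enhancer showing that a reporter can pass through this treatment unchanged.

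You could spend the spare retinas on replication, but they would add only one per condition and would not separate a general rise from a selective one. Mutating binding sites is premature before you have hits. Staining for rod identity will matter later, although it would not tell you whether unrelated enhancers respond just as much.

I would use all 16 on two enhancers that are not rod-associated and have no known Onecut1 dependence, each with both Engrailed constructs and four retinas per condition. Choose ones with modest, clearly measurable activity at this stage, in the same backbone, so they have room to rise, and spread them across both experiments. Then call a candidate specific only if its increase exceeds theirs in a direct comparison.

I cannot say whether they will stay flat, but I am confident either result helps. If they do, your hits are much more convincing, and if they rise too, you may save the next student months.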